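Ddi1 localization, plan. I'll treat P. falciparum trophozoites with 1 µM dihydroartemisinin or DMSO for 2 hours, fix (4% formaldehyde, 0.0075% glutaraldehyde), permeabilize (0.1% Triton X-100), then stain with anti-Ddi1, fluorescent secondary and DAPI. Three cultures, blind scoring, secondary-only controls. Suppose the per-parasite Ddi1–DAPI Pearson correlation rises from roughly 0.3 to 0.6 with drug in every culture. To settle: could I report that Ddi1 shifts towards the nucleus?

Let's draw a trophozoite with its nucleus, cytoplasm and food vacuole, and ask what could double the correlation without Ddi1 moving. The obvious candidate is collapse. If dihydroartemisinin turned the parasite into a pyknotic dot, the cytoplasm would lie within optical blur of the DNA, and almost any protein would appear to colocalize with DAPI.

How much collapse would we need? A trophozoite is roughly 3 to 5 µm across, its nucleus roughly 1 to 2 µm, and our lateral resolution about 0.25 µm. To go from 0.3 to 0.6 through geometry alone, we'd probably need to lose much of the visible cytoplasm in a large share of cells. The dose is high, and damage begins quickly, but outright pyknosis generally develops over many hours. At two hours we'd expect stressed, stalled, perhaps slightly smaller trophozoites with distinguishable compartments. Shrinkage on the required scale is unlikely, and it would be conspicuous in the images we're already collecting.

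We might also wonder whether fixation or extraction strips cytoplasmic Ddi1, leaving the nuclear pool looking enriched. But formaldehyde with a trace of glutaraldehyde crosslinks soluble proteins before the Triton arrives, and both arms are handled identically. We'd need a large, drug-specific loss, which we have no particular reason to expect. Our secondary-only controls cover autofluorescence and stray secondary binding.

So yes, with a consistent rise in all three cultures, we can report that Ddi1 shifts towards the nucleus after two hours of dihydroartemisinin. We should give the correlations by culture and show representative cells, ideally with parasite area and nuclear-to-cytoplasmic intensity from the same images. We'd describe it as increased overlap with nuclear DNA, consistent with redistribution, since Pearson correlation alone doesn't establish active import or binding to damaged DNA.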